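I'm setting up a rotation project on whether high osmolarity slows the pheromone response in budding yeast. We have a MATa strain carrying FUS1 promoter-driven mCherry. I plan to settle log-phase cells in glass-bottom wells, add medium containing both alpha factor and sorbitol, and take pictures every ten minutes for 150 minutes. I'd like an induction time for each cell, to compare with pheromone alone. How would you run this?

About a third of log-phase MATa cells die within two hours of receiving 10 µM alpha factor together with 1 M sorbitol. Averaging over every outlined cell would therefore mix death with delayed signaling. Dead cells can also give spurious red signal that you might time as induction.

Make your treatment 0.75 M KCl plus 10 µM alpha factor, added together, and expect only around one cell in twenty to die. The recipes differ in osmotic strength as well as chemistry, and the reason for the better survival is unsettled, so follow this one as written.

Check your own strain by staining parallel wells with 0.01% (w/v) methylene blue before treatment, at 120 minutes and at 150 minutes. Blue cells count as dead. Stain the filmed wells after the last frame and remove the blue cells' tracks. Keep living cells that stay dark, since osmotic stress delays induction.

Also film unstained cells lacking mCherry under the same treatment. Any red that develops there is an artifact. Calculate induction times from survivors, using a threshold above that background.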